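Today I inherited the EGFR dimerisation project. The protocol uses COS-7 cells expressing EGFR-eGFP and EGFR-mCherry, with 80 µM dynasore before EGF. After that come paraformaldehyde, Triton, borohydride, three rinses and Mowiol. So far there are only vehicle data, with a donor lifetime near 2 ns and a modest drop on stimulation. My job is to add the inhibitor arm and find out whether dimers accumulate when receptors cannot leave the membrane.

More dimers would shorten the lifetime, but so would light from dynasore itself. It emits in both my channels, and I cannot count on any of those steps removing it. Dispersed through Mowiol, it could take my reading to around 0.7 ns, which would pass for 65% FRET when I expect nearer 10%.

Would treated donor-only wells rescue me? They would expose the problem, but the drug's photon fraction, f, changes with expression and quenching, so the errors would not cancel.

Little is established about other doses or washes, so I need my own pilot. I will mount empty wells, untransfected cells and donor-only cells, with and without drug, and view the unmasked green and red images. Drug-dependent counts in untransfected cells divided by total counts in expressing cells give f. My predicted lifetime is (1 − f)τcell + fτdrug. At f = 0.15, a 0.7 ns contaminant would fake my whole effect.

Unless the bias is far smaller, I will request dynamin knockdown. Either way, I will confirm that EGFR uptake stops and that acceptor anisotropy, under polarised donor excitation, falls along with lifetime.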